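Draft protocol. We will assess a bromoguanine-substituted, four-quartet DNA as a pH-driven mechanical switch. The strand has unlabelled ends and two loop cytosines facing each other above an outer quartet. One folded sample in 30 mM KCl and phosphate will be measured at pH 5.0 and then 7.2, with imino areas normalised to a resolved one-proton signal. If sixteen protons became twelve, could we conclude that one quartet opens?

Comments. Dilution by the added base is harmless, because the normalisation cancels it. The weakness is that lost signal stands for lost structure, while the stimulus also titrates an adjacent group. A group flickering between two forms can blur nearby resonances beyond detection without disturbing the bonds that hold those atoms in place.

Raising the pH could put the cytosines into that regime, and you would report a switch where the core never opens. A stacked C•C pair can silence all four iminos of an intact quartet near neutrality, probably by protonation exchange, and chilling may fail to arrest it. Amend the protocol as follows.

1. Measure the same folded sample at 25 °C at pH 4.5, 5.0, 5.8, 6.5, 7.2, 8.3 and 9.4, never reannealing.
2. Check the aromatic signals for constant conformer ratios. New peaks would suggest refolding.
3. Count by area at the fullest point, probably below pH 6.
4. If the iminos disappear and then return in alkali while the other signals persist, favour local exchange over opening.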